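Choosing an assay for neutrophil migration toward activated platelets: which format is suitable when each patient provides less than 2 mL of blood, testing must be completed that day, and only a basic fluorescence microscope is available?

Use a whole-blood flow chamber with a collagen coating. Platelets form activated thrombi in place, and you can track neutrophils crawling toward them without losing cells or time to isolation. You will need a syringe pump and, ideally, an inverted microscope warmed to 37 °C.

Coat channels beforehand with fibrillar collagen at 200 µg/mL and block with 1% BSA. Collect blood into hirudin, which preserves calcium and magnesium, keep it at room temperature, and use it within two to three hours. Label for ten minutes with fluorescent anti-CD66b at 1 to 2 µg/mL, adding about 0.1 µM DiOC6 to show thrombi.

Perfuse at 100 s⁻¹. In a channel 0.1 mm deep and 2 mm wide, that is 20 µL/min, so duplicate 30 minute runs use 1.2 mL plus dead volume. Image at 20× every 10 to 15 seconds, keeping blood flowing throughout. Stopping or switching to buffer makes even healthy cells slow and aimless, probably because their attractant gradient depends on flow and growing thrombi. Measure speed, direction relative to flow (healthy cells tend to crawl upstream) and distance to the nearest thrombus using tracks from Fiji's TrackMate. Record blood counts and thrombus coverage too, because low platelets can mimic a neutrophil defect.

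If you have no pump, or need to separate platelet from neutrophil defects, use a 96-well transwell with 3 µm pores. Place about 50,000 magnetically isolated neutrophils above activated platelet supernatant for an hour, with buffer, agonist-only and 10 nM fMLP controls.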